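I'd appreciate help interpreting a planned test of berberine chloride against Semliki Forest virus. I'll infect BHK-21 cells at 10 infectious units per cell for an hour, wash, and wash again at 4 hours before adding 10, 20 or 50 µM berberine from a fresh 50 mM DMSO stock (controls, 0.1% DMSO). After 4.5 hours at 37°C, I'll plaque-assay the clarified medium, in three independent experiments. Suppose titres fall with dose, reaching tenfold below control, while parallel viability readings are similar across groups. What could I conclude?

The solvent is the first quantity to check. Diluting a 50 mM stock to 50 µM gives 0.1% DMSO, matching the control, while the lower doses contain 0.02 and 0.04% unless topped up. BHK-21 cells generally tolerate these amounts, particularly for 4.5 hours. DMSO would have to shift yield tenfold to explain the result, and it cannot do so between the top dose and a control containing the same amount.

Drug carried into the plaque assay is another possibility. However, yields of roughly ten million to a billion infectious units per millilitre require dilutions of about 100,000-fold or more, leaving subnanomolar berberine, far below the active doses.

The timing also fits. At ten infectious units per cell, essentially every cell is infected at the outset, and entry is over well before treatment. The four-hour wash removes most residual inoculum and early progeny, so the harvest mainly measures virus released between 4 and 8.5 hours, a period of vigorous production. Any leftover virus would tend to understate inhibition. Similar viability makes cell loss an implausible explanation for a 90% fall.

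The supported conclusion is that berberine dose-dependently reduces infectious Semliki Forest virus yield, by up to tenfold, when added after infection is established and without detectable cytotoxicity over that interval. Blocked entry does not explain it. The experiment leaves open whether the drug affects continuing RNA or protein synthesis, assembly, release or particle infectivity, and whether its target is viral or cellular. Measuring viral RNA, protein and released particles, and incubating cell-free virus with drug, would separate the affected steps.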